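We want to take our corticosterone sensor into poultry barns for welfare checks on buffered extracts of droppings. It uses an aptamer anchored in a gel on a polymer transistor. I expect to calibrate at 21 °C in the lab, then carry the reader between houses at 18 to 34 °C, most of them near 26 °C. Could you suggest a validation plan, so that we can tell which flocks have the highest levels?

A transistor like yours reports a change in the aptamer gel, and binding alone does not guarantee that change. With cortisol in buffer, the same aptamer can push the output down when cool, up when warm, and nowhere in between. Either the unbound strand's shape may vary with temperature, or the gel or anchor may contribute an opposite signal when warm. Should corticosterone in extracts behave similarly, your flock ranking would partly reflect barn heating.

Start with one device and steroid-stripped extract. At 18, 21, 26 and 34 °C, run triplicates of unspiked extract, a mid-range spike and a spike approaching saturation. Run a nonbinding strand at every temperature too, and subtract its response.

Then compare how far and which way the output moves at each dose. Pay attention to the middle one, where a change in affinity will show. Don't rely on matching blanks, as re-zeroing cannot restore a missing response or correct its sign.

Keep the lab calibration only if both doses agree everywhere. If they don't, begin with the same aptamer in a thermostatted holder, set it where the response is clear, and calibrate at that setting before visiting the flocks.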